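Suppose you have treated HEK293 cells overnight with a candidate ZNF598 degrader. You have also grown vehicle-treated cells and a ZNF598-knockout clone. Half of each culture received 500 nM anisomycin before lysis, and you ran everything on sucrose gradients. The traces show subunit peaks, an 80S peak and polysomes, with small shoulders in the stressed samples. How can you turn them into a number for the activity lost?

Begin with where the absorbance goes. Anisomycin causes collisions, and ZNF598 promotes disassembly of the collided ribosomes. Polysomes fall while 60S and 80S rise. A simple splitting model predicts only free subunits, but ZNF598 loss suppresses the 80S rise too, so all three regions carry information.

First, divide each region's area by total ribosomal absorbance to remove loading differences, separating the shoulders consistently.

Second, remove each culture's baseline by calculating Δ = stressed fraction − matched unstressed fraction.

Third, write Δ = b + a × r. Here b is the response without ZNF598, r is the full ZNF598-dependent response, and a is the share of that response remaining.

Fourth, use the controls. The knockout has a = 0, so Δknockout = b, which need not be zero. Vehicle has a = 1, so r = Δvehicle − Δknockout.

Fifth, note that Δvehicle − Δtest = (1 − a) × r. Dividing by r gives:

Percentage inhibition = 100 × (Δvehicle − Δtest)/(Δvehicle − Δknockout).

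Sixth, ask which signals have a usable r. The shoulders are halfmers, mRNAs bearing an extra 40S subunit. They look like splitting products, yet anisomycin produces them without ZNF598, so their b is substantial. If you expected them to vanish, and they supplied half your score while staying unchanged, a perfect degrader would read 50%. Knockout normalisation cannot rescue them, because dividing by an r near zero amplifies noise. Report them separately.

Finally, average the polysome, 60S and 80S estimates wherever r clearly exceeds replicate noise. They describe one redistribution and should agree, so take uncertainty from biological replicates.

The derivation assumes that the degrader leaves b and r alone. Check this by inspecting unstressed profiles and treating knockout cells, where its effect should disappear. The evidence comes from deletion in one neuroblastoma line, so the score needs validating for degraders and may not track protein abundance linearly.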